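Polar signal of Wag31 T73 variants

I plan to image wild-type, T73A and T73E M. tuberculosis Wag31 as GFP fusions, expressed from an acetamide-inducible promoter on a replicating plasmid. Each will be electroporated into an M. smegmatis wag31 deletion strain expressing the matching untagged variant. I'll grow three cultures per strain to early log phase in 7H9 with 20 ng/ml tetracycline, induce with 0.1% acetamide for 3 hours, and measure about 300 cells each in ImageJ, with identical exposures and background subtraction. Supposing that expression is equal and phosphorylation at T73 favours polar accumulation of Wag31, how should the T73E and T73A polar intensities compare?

Between induction and your final number, the fusion has to fold, mature, join the Wag31 assembly and be counted at a pole. Some will still be dark after three hours, and any GFP cleaved off will stay in the cytoplasm. With the same tag, vector and induction, those losses should be similar across strains. The fusion also shares the pole with untagged Wag31, but since that is the matching variant, there is no wild-type protein to recruit a weak mutant and hide its defect.

Could GFP itself carry signal to the poles? Soluble GFP is diffuse in mycobacteria, whereas Wag31 assembles strongly at curved polar membranes. An overexpressed fusion can form polar aggregates, but a contribution from the shared tag would narrow the fold difference without changing the order. To reverse it, T73A would have to aggregate much more than T73E at equal expression, and nothing here suggests that.

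At the imaging step, some signal could be left outside the measured region. Wag31 favours the old pole and influences pole shape, so a small fixed region could undercount a broader cap. That would need a marked shape difference to erase the effect, and integrating over the whole cap, with brighter and dimmer poles recorded separately, deals with it.

On your assumptions, T73E should give the higher mean polar intensity and T73A the lower, since glutamate mimics the phosphorylated state and alanine cannot be phosphorylated. Wild type will probably lie between them, depending on how much of it is phosphorylated in early log phase. The size of the gap has to be measured, but your design is suited to measuring it.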